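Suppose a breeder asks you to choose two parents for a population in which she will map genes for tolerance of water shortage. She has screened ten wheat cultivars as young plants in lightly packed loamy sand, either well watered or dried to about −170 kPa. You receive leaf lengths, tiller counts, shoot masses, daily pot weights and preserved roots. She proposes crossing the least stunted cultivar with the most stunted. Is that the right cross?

It depends on what stunted them. Drying of this order can roughly triple the resistance of loose loamy sand, to around 1 MPa. At just 0.75 MPa, expect fully watered wheat to lose a tenth to a fifth of its leaf length and a quarter to a half of its tillers. She could spend years mapping the response to hard soil without knowing it. So do four things before crossing.

First, and most urgently, repack some pots as before and probe them, wet and dry, with a 2 mm, 30° cone penetrometer. Calibrate resistance and matric potential against water content. Her pot weights now give the history of both stresses, including their earlier onset under bigger plants.

Second, compare root diameters at equal nitrate supply, since nitrate itself increases diameter. Water shortage tends to leave roots unchanged or thinner, so thickening points to impedance.

Third, fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density. Then add watering treatment. If size explains most of the variation and treatment adds little, water supply was probably secondary. This is only support, because treatment also affects size.

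Fourth comes the test on which the choice turns. Grow all ten cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. Put about 17 kg on a 14 cm surface disc, and foam dummies on controls, giving roughly 0.75 and 0.2 MPa. Compare stressed-to-control ratios and rankings with those from the pots, since absolute biomass can differ tenfold.

If her parents separate in the same way under load, the cross may well map impedance sensitivity. For water shortage, rescreen in vermiculite, which hardly hardens, and choose again. The evidence behind this reasoning is indirect, and cultivar agreement concerns young plants' leaf length, so promise her nothing about tillering or yield.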